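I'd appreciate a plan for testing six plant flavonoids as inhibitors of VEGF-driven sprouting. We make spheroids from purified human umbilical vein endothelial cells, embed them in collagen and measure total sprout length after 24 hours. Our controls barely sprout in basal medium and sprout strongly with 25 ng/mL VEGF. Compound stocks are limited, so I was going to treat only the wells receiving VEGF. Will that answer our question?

Yes, use the VEGF medium as planned. Testing every compound with and without growth factors matters when stem cell spheroids generate endothelial and mural cells together, because they build networks either way, by routes with different drug sensitivities. Your spheroids contain only mature endothelium and need the added stimulus to sprout, so there is no such second route to cover.

Compare each flavonoid with VEGF plus vehicle, retaining unstimulated wells as the baseline. Average sprout length per spheroid within each gel, repeat independently, and check viability to exclude simple cell killing.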